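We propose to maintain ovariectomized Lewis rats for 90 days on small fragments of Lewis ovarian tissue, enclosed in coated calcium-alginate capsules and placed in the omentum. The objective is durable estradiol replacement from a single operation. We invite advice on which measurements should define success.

Most reviewers will ask about immune attack, but grafting within an inbred strain answers that. My concern is the long residence of a matrix that the proposal treats as inert. Such a material may change in place and impair one function of otherwise healthy tissue. Defining success by survival or feedback hormones could then overrate your graft's durability.

With isolated granulosa and theca cells in this gel, estradiol can wane from day 40-60 while progesterone, gonadotropin suppression and viability persist. Calcification might be responsible. Findings vary among labs, and fragments may behave differently, so this needs testing.

Make weekly estradiol through day 90 your primary measure, with progesterone alongside. Since fragments may cycle, judge trends over several weeks. Add an otherwise identical strontium-gelled arm, which on slender evidence may avoid the decline, plus intact animals and empty capsules of each gel. Stain early and late explants for mineral. If only the calcium arm mineralizes and loses estradiol, address the gel before altering the tissue preparation.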